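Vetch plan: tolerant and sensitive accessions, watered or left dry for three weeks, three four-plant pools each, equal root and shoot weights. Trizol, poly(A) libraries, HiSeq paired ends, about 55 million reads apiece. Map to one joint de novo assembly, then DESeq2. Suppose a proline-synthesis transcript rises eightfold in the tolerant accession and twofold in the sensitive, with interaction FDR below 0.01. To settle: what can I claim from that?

DESeq2 models counts for each transcript, and its interaction term tests whether the dry-to-watered ratio differs between accessions. Each pool counts as one replicate, giving three per group and twelve libraries. That is adequate for a large effect at this depth, and the FDR already takes account of variation between pools and the number of transcripts tested.

With a joint de novo assembly, sequence differences could make one accession's reads map less efficiently to the contig. However, the same handicap would apply to its watered and dry samples, so it cancels in the fold change. Losing half the reads in both conditions still leaves an eightfold rise as eightfold. It is therefore an unlikely explanation for this interaction. Equal root and shoot weights keep the tissue mix comparable, and the result describes that mixture.

The estimated interaction is 8 divided by 2, or fourfold, which is 2 on the log2 scale. Report it with its standard error and the normalised counts for all four groups.

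I can claim that, after three weeks without water, this proline-synthesis transcript is induced significantly more strongly in the tolerant accession than in the sensitive one, by about fourfold, in combined root and shoot tissue. That associates stronger induction with tolerance in this pair and makes the gene a good candidate. Claims that more proline accumulates, or that the gene causes tolerance, would belong to later metabolite and genetic work.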